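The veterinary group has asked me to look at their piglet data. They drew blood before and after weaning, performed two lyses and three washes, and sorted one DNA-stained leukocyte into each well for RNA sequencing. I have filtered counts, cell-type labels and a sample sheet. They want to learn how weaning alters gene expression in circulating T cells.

What else could be in a well labelled as a T cell? Pig red cells have no nuclei, so any that survived could slip through beside it. Reticulocytes matter most because they are rich in globin mRNA, and their abundance may change as piglets grow. A plain before-and-after test could mistake the resulting loss of reads for regulation.

I should budget for a sizeable minority of wells. The mouse guide of about two-fifths is provisional, and I will have to determine the pig figure myself.

I will look up the annotated alpha- and beta-globin genes and give each well their mean log(counts per million + 1), recording the globin fraction alongside it. Dips in the score histogram will set my tiers, and a smooth distribution will leave me with a continuous score. Convincing T cells with adequate remaining depth will stay in.

My model will contain weaning status and tier, with piglet as a random effect. Before reporting, I will compare tiers across animals, plates, time points and clusters, then rerun the main tests using only globin-negative cells.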